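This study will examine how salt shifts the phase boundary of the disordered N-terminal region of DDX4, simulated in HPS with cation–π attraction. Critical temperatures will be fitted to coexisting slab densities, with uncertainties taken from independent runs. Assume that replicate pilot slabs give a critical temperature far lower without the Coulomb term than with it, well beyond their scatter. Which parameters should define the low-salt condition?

The low-salt condition will use the standard Coulomb weight. A fourfold weight is called for with full-length FUS, whose critical temperature in this model stays within error when the term is dropped. Here, dropping it clearly lowers the critical temperature, so electrostatics already help to stabilize the simulated condensate and that reason for rescaling does not apply. We will run the salt series with the prefactor unmodified, fit each condition's critical temperature, and report its difference from the low-salt value together with the uncertainty across replicates.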